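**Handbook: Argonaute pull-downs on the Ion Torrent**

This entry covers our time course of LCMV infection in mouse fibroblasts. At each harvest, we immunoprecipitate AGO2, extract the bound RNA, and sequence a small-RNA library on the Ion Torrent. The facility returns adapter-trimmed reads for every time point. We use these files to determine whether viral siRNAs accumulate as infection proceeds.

The usual approach counts every viral 21–23-mer, which also admits longer forms of an abundant, apparently Dicer-independent 20-nt fragment from viral 5′ ends. These fragments survive RISC purification, so a pull-down cannot be trusted to exclude them.

1. Align locally to mouse and complete viral segments, counting multimappers once, because the termini resemble each other.
2. Allow three soft-clipped bases and include them in length. The fragments carry a non-templated 5′ G that end-to-end alignment can conceal.
3. Flag reads starting at any segment terminus with that G. Reverse-strand records show a trailing C. Check whether the reference includes the base, since it would then align unclipped.
4. Retain all other terminal reads, because likely siRNAs cluster there.
5. Report 1,000,000 × unflagged viral 21–23-nt reads ÷ host miRNA reads, then repeat with flagged 21–23-mers included. The inflation is not well established, and exclusion may cost some real siRNAs.
6. Look for a peak near 22 nt on both strands. Without one, the reads are only siRNA-sized candidates.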